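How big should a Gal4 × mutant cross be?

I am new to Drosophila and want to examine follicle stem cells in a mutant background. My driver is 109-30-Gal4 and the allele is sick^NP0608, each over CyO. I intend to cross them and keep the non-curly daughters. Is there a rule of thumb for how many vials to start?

**Best answer**

Adult ratios reflect both inheritance and survival. A quarter of your zygotes get two balancers and die, half become curly flies, and a quarter get driver plus mutation. That last group makes up a third of adults only if it is fully viable.

Yours isn't. Despite its name, 109-30-Gal4 is a mutant chromosome for *sickie* (*sick*), where it is inserted, and it doesn't complement the lethal NP0608 allele. Expect roughly no straight wings, however many vials you start.

Use the driver to express *sick* RNAi instead, adding temperature-sensitive Gal80 to confine knockdown to adults. Put the driver in your controls as well.

The evidence covers just this allele and doesn't exclude occasional survivors. You can check with a small cross: zero straight-winged flies among n adults means a frequency below roughly 3/n, at 95% confidence.

For future crosses, look up the driver's host gene first, then run a pilot. If the class appears at fraction f, budget 2N/(Af) vials for N females, given A adults per vial.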